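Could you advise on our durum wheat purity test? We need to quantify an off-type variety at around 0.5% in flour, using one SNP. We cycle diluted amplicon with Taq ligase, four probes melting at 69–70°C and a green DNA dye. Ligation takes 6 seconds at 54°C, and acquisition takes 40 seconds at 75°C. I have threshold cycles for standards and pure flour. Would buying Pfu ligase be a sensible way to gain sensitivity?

Shorten the acquisition before buying anything. Although 75°C exceeds your probes' melting temperatures, the ligase probably still joins some during fleeting contacts. These false products amplify, making pure flour resemble a mixture. Ten surplus seconds can worsen your limits about threefold with no change in efficiency, and another enzyme may bring no benefit.

First, find your cycler's briefest dependable read by trying 15, 20 and 30 seconds. Next, trim one probe on each strand to melt at 65–67°C, keeping the product at least 10°C above the probes. Read at the highest temperature at which a melt curve shows intact product.

For every program, including your current one, run standards and about 25 pure samples. Fit threshold cycle against log10(frequency) to get intercept a and slope b. With pure-sample mean m and standard deviation s, your quantification limit is 10^((m − 10s − a)/b). Replace 10s with 3s for detection.

Choose the lowest limits and verify a 0.5% genomic mixture. Support for the size of this effect is thin, so trust your own comparison.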